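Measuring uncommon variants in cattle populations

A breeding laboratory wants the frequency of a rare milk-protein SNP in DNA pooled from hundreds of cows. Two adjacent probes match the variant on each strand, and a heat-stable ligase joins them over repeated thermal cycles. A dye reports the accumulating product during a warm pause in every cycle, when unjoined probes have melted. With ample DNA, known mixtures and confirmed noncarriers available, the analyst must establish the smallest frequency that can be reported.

The setting that most needs attention is the length of the pause, called the read hold. It looks harmless because it lies above the probes' predicted melting temperatures (Tms). However, it appears to act as a second ligation step, even with a margin of 5–10°C. Falsely joined probes become templates, so noncarriers cross threshold sooner and obscure rare alleles. Prolonging the hold by ten seconds can make detection and quantification limits about three times higher while efficiency looks normal.

Begin by designing unequal probes. Each strand needs one with a Tm of 65–67°C and one of 69–70°C, and the product should melt at least 10°C higher. Making all four long sacrifices sensitivity.

Next, standardise the input by taking the target PCR to plateau. Treat it with exonuclease I and phosphatase, inactivate these by heating, and dilute 100- to 400-fold. Keep ligation mixtures cold during assembly to restrict template-independent joining.

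Programme about 6 seconds of ligation at 54°C, followed by the briefest hold the instrument can read reliably, which may be 15–30 seconds. Use a melt curve to locate the highest read temperature that preserves the product duplex, and refine it in one-degree steps. Even one degree too cool can impair quantification.

Evaluate every candidate setting with frequency standards and about 25 noncarrier samples. Fit the standards' threshold cycles to Ct = a + b × log10(frequency), then calculate:

Limit = 10^((m − k × s − a)/b)

Here m and s are the mean and standard deviation of noncarrier Ct, and k is 3 for detection and 10 for quantification. Adopt the setting that minimises the limits, and measure them again after any timing change.

Finally, assay known genomic mixtures. Regression of estimated on true log frequency should give a slope close to one and an intercept close to zero.

Timing should be settled before other ligases or gap filling are considered. These effects have not been widely replicated and their mechanism is inferred, so each laboratory should compare holds itself. Expect less benefit when genotyping individuals or when template copies are limiting.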